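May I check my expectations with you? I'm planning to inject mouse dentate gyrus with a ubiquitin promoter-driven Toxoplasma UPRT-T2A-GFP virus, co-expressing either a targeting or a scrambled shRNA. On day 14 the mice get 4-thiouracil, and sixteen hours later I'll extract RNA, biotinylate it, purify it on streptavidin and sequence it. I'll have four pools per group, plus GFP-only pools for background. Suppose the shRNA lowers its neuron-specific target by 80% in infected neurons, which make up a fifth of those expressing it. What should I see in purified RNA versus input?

Let's follow an infected neuron. By day 14 it has settled into making UPRT, GFP and the shRNA. Could it glow but label poorly? T2A leaves a short tail on UPRT, and some product stays fused, but the enzyme generally tolerates tags and is translated ahead of GFP. We would need a severe loss of activity to erase enrichment, which is unlikely. A modest loss would affect both groups, and the GFP-only pools will show whether labelling clears background.

Now 4-thiouracil arrives, and our neuron tags new transcripts while the shRNA keeps destroying its target. Because we collect younger RNA, knockdown can look smaller than at steady state. Assuming continuous labelling and a ten-hour normal half-life, an 80% knockdown would read as roughly 70%. A very stable transcript or much nuclear RNA would soften it further, but sixteen hours gives the shRNA ample time to act on most messages, so we should count exonic reads.

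Meanwhile, uninfected neighbours contribute a little through endogenous incorporation and bead carryover. They outnumber our neurons four to one, so with a twentyfold recovery advantage per infected cell they would supply about a sixth of the control target signal. That trims the effect without hiding it. Infected glia also label under the ubiquitin promoter, but they don't express this target, so they barely affect its fold change if transduction is similar between groups.

We should therefore see only about a 16% drop in input, since one fifth times 80% leaves 0.84 of the scrambled level, which may be hard to resolve with four pools. Purified RNA should show a much larger drop, approaching 80% at best and more realistically, as a rough estimate, 50–75%. We should compare targeting with scrambled within each fraction, and expect the UPRT–GFP transcript to be strongly enriched over input in both groups.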